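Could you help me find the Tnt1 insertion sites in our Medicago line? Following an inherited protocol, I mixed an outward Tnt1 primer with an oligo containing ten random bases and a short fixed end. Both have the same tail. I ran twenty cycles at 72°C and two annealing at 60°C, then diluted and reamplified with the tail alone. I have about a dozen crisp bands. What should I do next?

A quick reading would dismiss your bands as products of the random oligo alone, because its possible sites vastly outnumber Tnt1 ends. They are probably real junctions. That oligo is a mixture of about a million variants and primes inefficiently. An artifact needs it to succeed twice within your two cooler cycles, whereas a flank already copied from Tnt1 needs it only once.

1. Keep the two cycles at 60°C. This count matters most, and raising it for brighter bands lets background build up.
2. Repeat round one with each primer separately and with both. Dilute all three 25-fold and reamplify with 0.4 µM tail primer.
3. If only the pair gives bands, proceed without nesting. Faint control smears are normal. If the random oligo gives bands alone, drop to one cooler cycle.
4. Clone before sequencing, since both ends share the tail. Look for Tnt1 sequence continuing beyond your primer into plant DNA.

That last check matters because support for this approach comes from a single maize transposon family.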